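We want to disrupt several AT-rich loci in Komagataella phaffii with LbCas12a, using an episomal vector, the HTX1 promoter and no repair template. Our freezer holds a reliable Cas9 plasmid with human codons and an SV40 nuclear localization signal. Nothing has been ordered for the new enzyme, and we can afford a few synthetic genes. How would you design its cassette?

You are changing the central protein of a working design, which makes it tempting to retain all the trimmings. But their record belongs to the old combination. With a new protein they may perform poorly, and the best choice for one may depend on another.

If that happened here, you would get few mutants and might blame your loci. There is a nearby precedent in MAD7, another Cas12a-family enzyme. In your yeast it usually edits very little with SV40, although Cas9 does well. With the signal from the host's Set7 protein, human-codon MAD7 disrupts GUT1 in about 20–90% of colonies, depending on the exact coding sequence. The mechanism is unknown, and the ranking may not hold for LbCas12a.

So choose gene and signal as a pair, by experiment. Order two or three different human-codon versions and build each with C-terminal Set7 and, separately, SV40. Test them with one shared GUT1 guide, recording transformant yield against empty vector. Score 40–70 random colonies each for poor growth on glycerol and sequence several. Take the best pair, with its DNA unchanged, to your real targets.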